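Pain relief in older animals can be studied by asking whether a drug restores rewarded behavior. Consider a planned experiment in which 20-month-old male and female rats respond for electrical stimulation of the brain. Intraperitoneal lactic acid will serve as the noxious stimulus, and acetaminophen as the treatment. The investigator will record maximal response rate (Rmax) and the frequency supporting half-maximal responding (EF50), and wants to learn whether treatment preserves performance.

Borrowing one acid concentration from a published protocol is tempting, but a solution can be too weak for one sex or too harsh for the other. Among young Fischer 344 rats, 1.8% depresses Rmax only in females. Males respond to 5.4%, a strength that may impair females for weeks. Findings differ between laboratories, and older animals need their own calibration.

Begin when Rmax and EF50 have held within 15% of their means for five sessions. In several animals of each sex, test saline, 0.9% and 1.8% acid, in that order and on separate days, at 1 ml/kg. Take readings before and after injection, and raise the concentration slightly only when the effect is insufficient.

Always judge recovery against the original baseline. An animal still responding at half its former rate can score 100% of that morning's value.

The aim is a clear but incomplete suppression that resolves. Adopt a single concentration when it achieves this similarly in both sexes. When none does, the investigator can match the Rmax decrease with separate concentrations and should then evaluate acetaminophen within each sex.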